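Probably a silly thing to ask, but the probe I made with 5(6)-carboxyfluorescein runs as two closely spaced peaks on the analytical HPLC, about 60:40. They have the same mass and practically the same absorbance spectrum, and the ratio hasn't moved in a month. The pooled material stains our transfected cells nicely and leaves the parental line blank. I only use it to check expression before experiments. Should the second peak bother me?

No, the two peaks are almost certainly the 5- and 6-carboxyfluorescein isomers of your probe. The "5(6)" means the dye is supplied as a mixture of the two, and their conjugates often separate on reversed-phase HPLC. Identical masses, matching spectra and a steady 60:40 ratio are just what you'd expect.

Your transfected and parental cells show that it does the job, so keep using the pooled material. Record it as a mixture of isomers and add the two peak areas together when reporting purity. If you ever need a single species for careful affinity measurements, make that batch with pure 5- or 6-carboxyfluorescein.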